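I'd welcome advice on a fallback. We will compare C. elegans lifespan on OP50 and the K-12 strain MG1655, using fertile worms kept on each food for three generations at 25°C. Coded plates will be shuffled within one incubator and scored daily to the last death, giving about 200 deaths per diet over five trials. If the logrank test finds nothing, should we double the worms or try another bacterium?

Most people would first blame uneven temperature, but shuffling plates in one incubator keeps that from favouring either food.

I would look at how much your single p-value lumps together. When only a portion of the data carries an effect, the rest waters it down. In yeast two-hybrid tests of protein binding, a real interaction sometimes activates only a few colonies, for reasons unknown, and pooling colonies makes it look marginal.

Your responsive portion is a stretch of life. Under these conditions, several K-12 foods reduce deaths before about day 10 of adulthood, while worms that survive that period on OP50 last as long or slightly longer. Logrank adds in those late deaths, so you could abandon a food that extends mean lifespan by 15%.

Change the analysis before changing the worms or bacteria. Prespecify the generalized Wilcoxon test, which gives early deaths more weight. In R, use survdiff with rho = 1, stratified by trial, and report logrank beside it. Give the difference in Kaplan-Meier mean lifespan with its confidence interval, since a logrank p-value sets no limit on that difference. If you add Wilcoxon only after seeing the results, label it post hoc and confirm it in a new trial.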